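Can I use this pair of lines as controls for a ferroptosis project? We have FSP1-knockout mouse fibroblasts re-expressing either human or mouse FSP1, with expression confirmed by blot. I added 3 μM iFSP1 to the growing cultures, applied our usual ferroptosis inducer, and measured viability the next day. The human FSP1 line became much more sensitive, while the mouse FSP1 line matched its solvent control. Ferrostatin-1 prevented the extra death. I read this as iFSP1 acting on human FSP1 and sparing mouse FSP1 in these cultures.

A hasty reply would wrongly cast doubt on your mouse line, on the grounds that iFSP1 can inhibit mouse FSP1 too. That concern arises with purified protein. In the NADH/resazurin assay, the IC50 is around 13 μM for mouse and 0.33 μM for human, so 30 μM inhibits both substantially. Someone identifying purified lots needs dose-response curves in that assay and a test dose near 2 μM.

You added a low micromolar dose to living cells and measured their survival. That is the setting in which iFSP1 is human-specific, and rodent FSP1 is expected to go on protecting cells even at 10 μM. Your reading is right, and it needs no enzyme titration.

Go ahead as usual. Normalize each line to its own solvent control, compare the inducer response with and without iFSP1 across independent repeats, and keep the ferrostatin-1 wells to show that the extra death is ferroptosis. Use the human FSP1 line as the responsive control and the mouse FSP1 line as the unresponsive one. If you later need to block mouse FSP1 in cells, choose a different inhibitor.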